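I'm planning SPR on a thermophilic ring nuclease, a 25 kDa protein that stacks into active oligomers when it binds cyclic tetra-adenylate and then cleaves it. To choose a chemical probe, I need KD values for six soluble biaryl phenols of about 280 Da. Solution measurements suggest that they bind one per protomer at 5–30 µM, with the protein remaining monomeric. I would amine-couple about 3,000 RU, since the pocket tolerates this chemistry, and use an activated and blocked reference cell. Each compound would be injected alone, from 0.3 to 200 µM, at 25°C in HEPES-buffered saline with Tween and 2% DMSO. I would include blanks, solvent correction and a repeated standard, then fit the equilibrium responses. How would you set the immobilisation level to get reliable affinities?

Your compounds are about a ninetieth of the protein's mass, so 3,000 RU with one site per protomer gives a maximum response near 34 RU. If only half to three quarters of the protein remains active, you will have about 17 to 25 RU. That is comfortable to measure, but dropping to 500 RU would leave only three or four, where small errors in DMSO correction become a serious part of the curve. You would need a good reason to go lower.

Could stacking be that reason? In a typical dextran layer, your loading corresponds to a local protein concentration around a millimolar, so the protomers will be close neighbours. However, assembly is triggered by cyclic tetra-adenylate, which is absent, and your solution measurements indicate that these compounds bind without causing it. Amine coupling also tethers the protomers in assorted orientations. I can't exclude some incidental contact, but nothing suggests that the binding you want to measure depends on assembly. With no substrate present, cleavage doesn't enter into it either.

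A dense surface can also slow delivery and encourage rebinding. Small compounds with KD values of 5–30 µM usually equilibrate within seconds, though, and transport affects how soon a plateau arrives without changing its height. Since you are fitting plateaus under continuous flow, it should not bias your answer. Your concentration range runs from a few percent occupancy or less to about 87% for the weakest binder and 98% for the strongest, enough to define each curve.

Biaryl phenols may stick nonspecifically near 200 µM, and a blank reference cannot subtract sticking to the protein itself. Lowering the density would shrink that signal and the specific one together, so it would not help. Just check that each curve approaches a maximum compatible with one site. Your repeated standard already covers loss of surface activity.

I would keep the immobilisation at about 3,000 RU and run the experiment as you describe. I am fairly confident it will give you KD values good enough to choose a probe.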